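Two plates of leaf cells, one lit during the donor plants' daytime and one kept dark, can show the same protein in different places. With light it reaches the chloroplast's internal membranes, while without light it can remain in the fluid around them, probably because insertion needs a proton gradient. Both plates make the protein, so production tells us little about completed delivery.

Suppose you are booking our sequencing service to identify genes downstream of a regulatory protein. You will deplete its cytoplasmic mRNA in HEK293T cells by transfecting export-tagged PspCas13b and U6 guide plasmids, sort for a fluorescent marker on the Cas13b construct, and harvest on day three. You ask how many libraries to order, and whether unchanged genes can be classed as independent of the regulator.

Your sorting selects cells that make a component, but says nothing about whether the complete tool assembles at its site of action. Where delivery lags, the intervention is weaker than it appears, and so are its consequences. Your equivalent of the protein on the dark plate is the guide. U6 guides accumulate mainly in the nucleus, even alongside exported Cas13b. Some knockdown may occur, but the remaining regulator could keep dependent genes looking unchanged, and additional libraries won't deepen the depletion.

Please improve guide delivery before ordering. Here that takes recloning, where the leaf cells needed only light. A modified U1 cassette produces capped guides that are exported and improve knockdown with the same enzyme. Join about 400 bp of human U1 promoter to a starting adenosine and your guide. Omit the whole snRNA body, including stem-loop 4 and the Sm site, which would trigger nuclear re-import. Retain the roughly ten downstream nucleotides and the 3′ box.

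Because the evidence comes largely from reporters, measure depletion of your own target with both cassettes, each against its non-targeting control. Bring us those effect sizes to set the library number, and interpret unchanged genes only once depletion is confirmed.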